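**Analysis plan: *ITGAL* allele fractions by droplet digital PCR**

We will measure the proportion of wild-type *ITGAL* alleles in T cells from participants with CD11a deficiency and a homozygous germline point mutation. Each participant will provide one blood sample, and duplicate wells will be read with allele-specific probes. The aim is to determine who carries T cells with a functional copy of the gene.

Expanding T cells is the customary way to obtain ample DNA, but here it risks losing the target. Expanded lines lack detectable surface LFA-1 even in participants with reversion. Deficient cells proliferate normally with CD3/CD28, while limited, informal experience suggests that revertants fail to with either CD3/CD28 or PHA.

We will therefore sort CD11a-positive and CD11a-negative T cells from uncultured PBMCs and calculate wild-type copies divided by total copies in each fraction. Positive cells will also be sequenced for compensating mutations. Negative results from cultured material will be excluded when classifying participants.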